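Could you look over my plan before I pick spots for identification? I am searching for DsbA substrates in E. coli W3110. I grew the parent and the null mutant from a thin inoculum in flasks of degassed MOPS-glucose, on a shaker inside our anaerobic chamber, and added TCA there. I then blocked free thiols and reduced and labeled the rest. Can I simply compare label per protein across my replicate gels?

Steady-state labeling records whether a disulfide formed, whatever formed it. In aerated cultures, some substrates oxidize without DsbA and escape detection, which is the reason for growing both strains in full, sealed tubes. Your flasks, however, were shaken and quenched inside an anaerobic chamber, so oxygen was not available to conceal the defect. Go ahead with the gels you have. Normalize to abundant cytoplasmic proteins, divide each spot's label per protein in the parent by that in the mutant, and pick spots that reproducibly reach 1.5-fold.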